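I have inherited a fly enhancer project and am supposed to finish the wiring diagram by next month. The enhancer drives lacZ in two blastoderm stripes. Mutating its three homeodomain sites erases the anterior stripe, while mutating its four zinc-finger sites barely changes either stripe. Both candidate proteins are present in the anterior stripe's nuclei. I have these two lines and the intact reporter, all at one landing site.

My first impulse is to draw one activating arrow and drop the zinc-finger protein. But I would see the same embryos if that protein were a strong repressor held in check through the homeodomain sites. Removing sites for a repressor that is already blocked gains nothing. Depleting the homeodomain protein won't help, since both explanations predict a lost stripe.

So I need a fourth line with all seven sites mutated, and the diagram must wait for it. I'll stain the four lines in one batch, divide by a co-stained reference and score each stripe separately. The deciding quantity is the double mutant minus the homeodomain mutant.

If that is clearly positive, while the zinc-finger mutant minus wild type stays near zero, I'll draw repression through the zinc-finger sites and a bar onto it from the homeodomain sites, which might also activate. If nothing returns, activation stays plausible, though an untested repressor is possible. Either way, I'll label the diagram with sites until I have independent evidence for the proteins.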